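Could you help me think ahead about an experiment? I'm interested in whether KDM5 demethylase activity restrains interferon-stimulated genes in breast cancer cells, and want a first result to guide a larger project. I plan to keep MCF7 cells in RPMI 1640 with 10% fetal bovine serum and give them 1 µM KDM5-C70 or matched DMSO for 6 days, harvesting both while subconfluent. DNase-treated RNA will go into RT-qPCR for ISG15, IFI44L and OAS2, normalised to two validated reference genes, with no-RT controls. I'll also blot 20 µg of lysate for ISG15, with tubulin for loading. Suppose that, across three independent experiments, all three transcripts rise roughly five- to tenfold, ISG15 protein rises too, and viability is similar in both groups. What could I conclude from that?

Six days allows time for histone methylation and downstream expression to change, and a reproducible five- to tenfold rise is well beyond ordinary qPCR variation. Matched DMSO, subconfluent harvests and similar viability make solvent, crowding or cell death unlikely explanations, while the blot confirms the increase independently of your RNA measurements. Whether KDM5 acts at these genes directly or through upstream interferon signalling is a question for the larger project, where genetic perturbation could also confirm the target.

You could conclude that KDM5-C70 raises these three interferon-stimulated transcripts and ISG15 protein in MCF7 cells. That is good initial support for KDM5 demethylase activity restraining them, and enough to proceed.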